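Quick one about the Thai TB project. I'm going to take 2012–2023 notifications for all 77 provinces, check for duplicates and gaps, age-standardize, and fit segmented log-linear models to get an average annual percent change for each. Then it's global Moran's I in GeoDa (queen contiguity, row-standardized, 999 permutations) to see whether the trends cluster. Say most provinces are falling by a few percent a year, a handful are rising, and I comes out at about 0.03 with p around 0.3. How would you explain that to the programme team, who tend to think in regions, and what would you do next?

With 77 provinces, I'd expect I to be about −0.013 under random arrangement, with a standard deviation of roughly 0.08, so 0.03 is unremarkable. If that later proved to be the wrong answer, which step could have hidden real clustering while my checks looked fine?

Working backwards, I reach the weights first. Queen contiguity can leave Phuket without neighbours, and imperfect boundaries can drop other links, which no check on notifications would show. One island among 77 provinces will barely move I, though. I'd need widespread broken links or a scrambled join to erase a strong pattern, and a glance at the connectivity map and a few named provinces would settle that.

Before that come the trend estimates, which Moran's I treats as equally precise. Noise pulls it towards zero, but reducing a true 0.3 to an expected 0.03 would require about nine tenths of the variation between provinces to be noise. With twelve years of data and typically hundreds of cases a year, that seems unlikely, though weak clustering could be missed.

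Further back, notifications reflect case finding as well as disease. A uniform COVID-era dip would shift trends together and leave I largely unchanged. Local screening drives or reporting changes could explain individual risers, which affects what I'd do about them without invalidating the result for notifications.

So I'd tell the team: "Notifications are falling in most provinces and rising in a few. We found no evidence that neighbours have more similar trends than other provinces, so these results favour following up province by province." I'd add that TB burden can still cluster even when its trends don't. Next I'd map the trends with their confidence intervals and regional boundaries, identify the convincing rises, and check their latest segments. Then I'd ask the regional offices to review testing volume, prison screening, migration and reporting in those particular provinces.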